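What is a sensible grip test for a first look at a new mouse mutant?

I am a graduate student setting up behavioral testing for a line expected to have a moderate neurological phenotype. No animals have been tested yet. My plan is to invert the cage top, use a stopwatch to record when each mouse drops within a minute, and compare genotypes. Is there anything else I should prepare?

Bring a camera and a thin metal rod. Stopwatch readings alone can miss marked impairment, because struggling mice may cling in place with hooked hind paws and wrapped tails for as long as healthy ones spend exploring. Even a huge cohort could then give you a misleading null.

In your earliest animals, compare those two behaviors and time on the move. Should mutants already drop early, the cage top may suffice. Should they hang differently, or nearly everyone finish the minute, go to the rod, where getting along requires lifting the rear of the body.

You want a diameter of 3 mm and a length near 90 cm, fixed between posts about 60 cm above a cushion. Allow a grip, let go, and record latency to a maximum of 60 seconds, three times per mouse. Note hind paw lifts and travel, and treat reaching either post as passing. Test genotypes trial by trial without assuming equal variances, or censor passes if they are plentiful.

Only one line underpins this recommendation, so see that most wild types pass once practiced and that the video supports the timings. Remember that the rod tests coordination and trunk control too.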